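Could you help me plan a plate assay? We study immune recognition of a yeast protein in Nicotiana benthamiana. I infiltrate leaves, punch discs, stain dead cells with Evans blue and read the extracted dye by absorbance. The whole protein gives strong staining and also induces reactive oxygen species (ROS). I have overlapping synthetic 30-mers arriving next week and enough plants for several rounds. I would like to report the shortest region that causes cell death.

Use those peptides for ROS, but build carrier fusions for the Evans blue work. A segment can induce ROS without killing as a free peptide and still kill when fused. The dye only reports damage that occurred, so unstained discs could make you reject the right sequence.

First, run the 30-mers in a luminol disc assay at 1 µM, retrying negatives at 10 µM. Shorten the overlap among positives and compare half-maximal concentrations to settle on a core.

Next, clone that core, a truncation series and a version carrying four native flanking residues per side behind an N-terminal His tag and maltose-binding protein (MBP). Express them in E. coli and purify over nickel resin, keeping MBP attached.

Set your dose by staining tissue treated with roughly 1 nM to 1.5 µM whole protein. Apply all fusions at one molarity well above the curve's midpoint. Try 1 µM if the midpoint is a few tens of nanomolar.

On each leaf, include the full-length fusion and MBP from an identical purification. Inspect and sample on days two to five, in three independent experiments. Also put the exact core, free and fused, side by side. The evidence for a difference comes from one elicitor family, and if your free core kills reliably, you can continue with peptides. Whether capped ends or much higher doses would rescue a failing peptide is unknown.

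Label a segment inactive at your dose only when its fusion repeatedly stains like MBP while a longer fusion kills. Get an intact mass, since a gel can easily hide a missing insert.

Then run an alanine scan, staining with fusions and measuring ROS with peptides. Overlapping essential residues point to one epitope. Check that disabling substitutions eliminate both responses in the whole protein.

Finally, report the ROS and death minima separately, each with its format and dose. A lethal fusion does not prove that the segment kills on its own.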